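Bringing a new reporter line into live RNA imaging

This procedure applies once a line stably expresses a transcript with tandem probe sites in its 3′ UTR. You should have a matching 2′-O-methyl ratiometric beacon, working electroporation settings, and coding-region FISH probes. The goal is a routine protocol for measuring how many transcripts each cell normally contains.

A quick optimization for bright spots can overstate normal expression, because excess beacon raises target mRNA and protein in some lines.

1. Electroporate doses spanning 0.05-5 µM alongside a no-probe control, so that probe effects can be distinguished from effects of the pulse.
2. Fix one portion at 5 hours for single-molecule FISH. Identify spots separately per channel in three dimensions, then compute matched/FISH and matched/beacon fractions. Only the former reveals overlooked transcripts.
3. Locate the detection plateau, using two-color FISH as the benchmark, since even good labels disagree on roughly a quarter of spots.
4. Assay other portions by quantitative RT-PCR and flow cytometry at 24 hours and the planned readout. Never skip this step, because colocalization stays good even when the RNA pool has grown.
5. Select the lowest plateau dose whose expression matches the control. Typically 0.4-0.8 µM suffices, and about twice the upper value can perturb. These figures have narrow support, so repeat the checks for each line.
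6. Schedule counting from 30 minutes to 5 hours after delivery, as detection deteriorates by the next day.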